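A biologist mapping chromosome contacts might assume that if one DNA-cutting enzyme works throughout a thick slice of fixed tissue, another will too. Yet micrococcal nuclease digests slices in which MboI performs poorly, possibly because the larger enzyme has trouble moving through them. Passing an easy test of access doesn't guarantee passing a harder one.

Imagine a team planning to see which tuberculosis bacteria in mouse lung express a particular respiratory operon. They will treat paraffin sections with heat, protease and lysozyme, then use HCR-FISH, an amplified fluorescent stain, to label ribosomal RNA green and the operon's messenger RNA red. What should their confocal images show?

Green is the easy test. The imbalance here is in target abundance, where before it may have been enzyme size: ribosomal RNA is so plentiful that a trickle of probe reveals it. The bacterium's sugary capsule and waxy mycolic acids probably admit too little for a rare message. Many cells could therefore appear green only, and be wrongly declared inactive for that operon.

Thinner slices help the chromosome mapper, but this barrier surrounds each cell and needs dismantling from its surface inward. With RNA protected by an RNase inhibitor, the team should digest the capsule, then apply detergent, proteases and brief acid. Two wax-releasing enzymes, TDM hydrolase and lysin B, follow for two hours, then lysozyme for one, and only then 15 minutes at 95°C. Experience varies between laboratories, so they should compare both preparations on a message known to be present before believing any missing red.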